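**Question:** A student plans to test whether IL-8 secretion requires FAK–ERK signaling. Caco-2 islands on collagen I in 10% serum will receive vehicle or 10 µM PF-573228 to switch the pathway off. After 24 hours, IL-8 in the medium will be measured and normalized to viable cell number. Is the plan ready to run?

**Model answer:** Cell loss could mimic reduced secretion, but normalizing to viable cells accounts for it.

More seriously, the plan equates adding an inhibitor with silencing everything below its target. Branches and feedback can instead leave later steps untouched or more active than before. The supposed "off" wells might thus have the most active ERK, and continued IL-8 secretion would be misread as showing that ERK is dispensable.

The plan needs amending. In such Caco-2 cultures, PF-573228 can increase ERK phosphorylation within the first hour and sustain the increase at 24 hours, while FAK phosphorylation and migration decrease. Because other systems respond with a fall or no change, the student must determine the direction locally.

She should lyse parallel treated and vehicle wells at 1 and 24 hours, measure FAK-pY397 and phospho-ERK against their total proteins, and apply two-sided tests. The pY397 result establishes FAK inhibition. She can treat the experiment as a test of reduced ERK signaling only if phospho-ERK actually falls.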